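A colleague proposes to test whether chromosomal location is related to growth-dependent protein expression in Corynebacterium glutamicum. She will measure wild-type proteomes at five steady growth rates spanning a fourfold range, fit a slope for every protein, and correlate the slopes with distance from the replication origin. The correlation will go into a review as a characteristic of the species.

The regressions are reasonable, but the proposal needs independent data. In E. coli and B. subtilis, a significant origin-to-terminus decline appears in some datasets and is absent from others. It is not established whether Corynebacterium varies like this, so she should check before generalizing from either a positive or a null result.

She should obtain other wild-type, steady-state series, each at least twofold in growth range, and place them on the same genome. For every series separately, she should regress ln(copy fraction) on growth rate, then calculate rank and linear correlations between slope and position. These belong side by side, along with gene-level sign agreement.

More conditions strengthen the positional association in those two species, though no sufficient number is known. She can average each widely detected gene's slopes with weights of one over the squared standard error. She should then rebuild that average from 100 random subsets of conditions at several sizes, dropping series left with fewer than three, and refit using z-scored slopes. An association still strengthening at full size has not settled.

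Approve the plan provided she reports every series, labels the weighted average as such, and calls a one-series trend unconfirmed.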